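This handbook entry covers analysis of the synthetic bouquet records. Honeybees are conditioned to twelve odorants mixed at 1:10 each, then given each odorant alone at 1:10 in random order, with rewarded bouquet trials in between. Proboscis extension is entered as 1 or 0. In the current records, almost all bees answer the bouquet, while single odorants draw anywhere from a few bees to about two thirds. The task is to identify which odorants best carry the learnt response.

Most people would start by comparing response rates at the training concentration, and here that is correct.

1. Look at the spread. When all components score about as highly as the blend, strong stimuli may be masking weak memories, and a common test tenfold below the weakest training level is needed. These odorants differ widely and all fall short of the bouquet, so proceed with the existing records.
2. Keep bees that responded to the bouquet throughout, and state how many were removed. Loss of motivation would otherwise resemble poor memory.
3. Apply Cochran's Q, because each bee contributes several binary responses.
4. Compare each odorant with the bouquet by McNemar's test. Use 0.05/12, or about 0.0042, to allow for twelve comparisons.
5. List odorants by proportion responding, with confidence intervals. Close neighbours may not truly differ, and a nonsignificant gap from the bouquet does not prove equivalence.
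6. Label the ranking with the bouquet's recipe, since the same odorant may place differently in another mixture.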